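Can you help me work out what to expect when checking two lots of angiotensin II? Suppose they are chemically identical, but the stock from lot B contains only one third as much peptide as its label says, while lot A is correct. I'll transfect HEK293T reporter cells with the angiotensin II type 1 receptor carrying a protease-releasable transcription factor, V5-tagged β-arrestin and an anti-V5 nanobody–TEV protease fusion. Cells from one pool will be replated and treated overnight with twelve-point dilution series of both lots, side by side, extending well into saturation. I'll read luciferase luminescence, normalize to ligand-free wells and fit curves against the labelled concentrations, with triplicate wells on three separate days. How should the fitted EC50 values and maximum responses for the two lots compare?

At every labelled concentration, lot B delivers one third as much of the same molecule. Your cells respond only to what they receive, so you need three times the labelled concentration of B to reproduce any point on A's curve.

One thing to consider is the indirect attachment of TEV protease through the V5 tag and nanobody. That could make recruitment or cleavage less efficient than with a direct fusion, changing the signal window and absolute EC50. However, both lots act through the same machinery in the same cell pool, so it cannot change their ratio. It would matter only if it left too little signal to fit, which your lot A curve will show immediately.

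Angiotensin II can also be degraded or adsorbed during an overnight incubation, and the accumulating reporter makes EC50 different from binding affinity. Again, wells containing the same actual concentration experience the same losses and amplification. With matching diluent and handling, these effects preserve the threefold offset.

You should see parallel curves with the same baseline, Hill slope and maximum, and a fitted EC50 for lot B about three times that of lot A, a rightward shift of 0.48 log units. For example, if A gives 2 nM, B should give about 6 nM. Because both series extend well into saturation, B will still reach the full plateau. Calculate the ratio within each day, since absolute EC50 values may drift, and replotting B at one third of its labelled concentrations should superimpose the curves.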